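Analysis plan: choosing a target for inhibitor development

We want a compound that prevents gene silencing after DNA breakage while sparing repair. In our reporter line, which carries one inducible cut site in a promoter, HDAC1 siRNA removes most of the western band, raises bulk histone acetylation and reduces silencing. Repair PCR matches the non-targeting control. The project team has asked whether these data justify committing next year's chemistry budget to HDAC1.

Defer the commitment until HDAC1 occupancy and histone acetylation have been measured at the cut throughout repair. One site may need so few molecules that the pool surviving siRNA can supply it, so a potent inhibitor could impair repair that the knockdown spared. Reduced silencing offers no assurance, because the two outcomes may need different amounts of enzyme.

We will sample knockdown and identically transfected control cells before induction, at its end, and across repair, confirming comparable cutting. Chromatin immunoprecipitation will cover HDAC1, its substrate H3K56ac, total H3 and IgG, with primers beside the cut and at a distant locus. Signals will be expressed as percent input minus IgG. Residual occupancy is knockdown divided by control, calculated whenever the control clearly exceeds background. Acetylation will be normalized to H3.

Normal repair will count in the target's favor only if occupancy stays near background and local acetylation stays high. If HDAC1 still arrives, even late, we will tell the team that the risk to repair is unresolved and repeat these measurements with a degron before funds are assigned.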